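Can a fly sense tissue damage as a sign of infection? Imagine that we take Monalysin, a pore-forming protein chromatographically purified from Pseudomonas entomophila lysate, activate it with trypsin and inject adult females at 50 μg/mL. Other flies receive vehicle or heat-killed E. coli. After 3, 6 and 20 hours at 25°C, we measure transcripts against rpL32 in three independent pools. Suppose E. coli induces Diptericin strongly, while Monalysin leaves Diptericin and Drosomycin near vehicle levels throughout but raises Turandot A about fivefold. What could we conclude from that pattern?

Because our protein comes from a Gram-negative lysate, it could carry peptidoglycan, which would let a bacterial signal masquerade as a response to damage. Such contamination should, however, induce Diptericin through the Imd pathway. Diptericin stays near vehicle levels at all three times, while E. coli shows that the flies can induce it strongly, so peptidoglycan is an unlikely explanation for our result.

We can conclude that the Monalysin preparation provokes a stress response without detectably activating the two classic antimicrobial readouts, Diptericin for Imd and Drosomycin mainly for Toll. Turandot A is a stress-responsive target of JAK-STAT signalling, and its fivefold rise over vehicle shows that the flies register something beyond the injection wound. Sampling from 3 to 20 hours covers both the early Imd response and the slower Toll response, so we are unlikely to have missed a substantial wave of either.

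The pattern fits a fly that senses pore-induced injury and responds to it differently from bacteria. At this dose and by this route, we have no evidence that damage alone is enough to trigger the antimicrobial peptide response.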